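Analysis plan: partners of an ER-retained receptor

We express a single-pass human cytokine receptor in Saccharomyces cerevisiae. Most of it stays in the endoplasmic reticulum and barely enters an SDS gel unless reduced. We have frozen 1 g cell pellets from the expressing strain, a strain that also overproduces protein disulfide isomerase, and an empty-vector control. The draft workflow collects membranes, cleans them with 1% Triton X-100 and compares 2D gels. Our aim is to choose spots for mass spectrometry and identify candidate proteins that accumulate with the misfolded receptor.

Spot selection depends on the receptor aggregates reaching the gel, so we will remove the Triton wash. Non-ionic detergent can enlarge membrane-embedded, disulfide-linked aggregates until they resist even reducing focusing buffer. The clarifying spin could then remove most of the receptor, along with partners bound to it.

All strains will be processed as follows, with starting volumes for 1 g of wet cells.

1. Lyse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF, without detergent.
2. Preclear at 800 × g for 5 minutes. A hard spin could discard aggregates.
3. Collect membranes at 16,000 × g for 45 minutes at 4°C.
4. Rinse in 1 mL of lysis buffer and repeat the spin. Omit high-salt washes, which may strip large chaperones.
5. Drain and resuspend directly in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for an hour at room temperature. CHAPS is acceptable in this complete mixture, and DTT is essential.
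6. Spin at 16,000 × g for 45 minutes at 20°C. Keep both fractions, and add ampholytes to 0.5% to the supernatant for focusing.
7. Boil the pellet in 4% SDS with DTT and immunoblot equal proportions of both fractions. Calculate recovery as supernatant signal divided by the sum of both signals.

We will compare spots only after confirming that most of the receptor dissolves in both expressing strains. We will also blot a 2D gel, since dissolved protein may fail to focus. Spots enriched over the control will be candidates, with binding still to be confirmed. Very basic partners may require non-equilibrium pH gradient electrophoresis.

Evidence for the detergent effect is limited and qualitative, so any additional wash will first be checked against an unwashed aliquot using step 7.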